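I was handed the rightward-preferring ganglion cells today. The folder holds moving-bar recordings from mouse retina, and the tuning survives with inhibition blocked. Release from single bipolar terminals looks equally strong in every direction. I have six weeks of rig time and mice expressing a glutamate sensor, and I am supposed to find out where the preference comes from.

Most people would patch the cell, play bar noise and look for space-time tilt. But each bar recruits overlapping terminals, so I would lose their separate shapes. Models suggest that size, orientation or surround can nearly match kinetics as a source of tuning, without leaving that tilt.

I'll spend my weeks imaging single terminals under bar noise at several angles, plotting timing, width, long axis and flanks against position. Fields that widen toward where preferred motion exits, with matching flash kinetics, would implicate size. I'll test that by equalizing widths in a summed model.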